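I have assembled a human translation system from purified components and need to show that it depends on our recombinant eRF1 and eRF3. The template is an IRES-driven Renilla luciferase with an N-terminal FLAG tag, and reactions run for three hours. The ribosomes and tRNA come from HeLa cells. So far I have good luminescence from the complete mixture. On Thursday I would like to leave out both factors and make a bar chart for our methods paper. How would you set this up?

A quick bar chart could wrongly suggest that your factors are dispensable or your ribosomes contaminated. Over three hours, luminescence can reach nearly the full level without release factors, apparently because a mismatched aminoacyl-tRNA decodes the stop codon and the lengthened enzyme still works. Make product size your main result.

1. Find the next in-frame stop and the transcript end. Each extra codon adds about 0.11 kDa, so 40 codons would add 4.4 kDa. Choose a gel that resolves your predicted products.

2. Run complete reactions, reactions lacking both release factors, and reactions lacking eEF2. The last show what real loss of synthesis looks like.

3. Divide every reaction between the luminometer and an anti-FLAG blot. Look for bands that move upward when release factors are missing, even if some normally sized protein remains. Read the entire lane, since several weak bands can resemble low yield. Scale up faint samples, and remove tagged elongation factor if it distorts the gel.

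4. Digest an aliquot with RNase A. A shift that survives suggests a longer polypeptide, while one that collapses indicates peptidyl-tRNA. To detect the latter, use a neutral-pH gel and a known stalling construct.

5. Blot one reaction's worth of each cell-derived component for both factors, beside standards diluted to about one fiftieth of the working dose.

6. Plot activity on a linear axis with room for two tall bars. If a small gap matters, estimate variability in a pilot and use about 16 × (standard deviation / difference)² independent reactions per condition, for 80% power at 5% significance.

7. Confirm the shift with a second protein.

Readthrough is inferred from gel behavior in one system, and other labs' results are mixed. Shorter or more accurate reactions may lose much more activity, so use Thursday's paired readouts to find out how yours behaves.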